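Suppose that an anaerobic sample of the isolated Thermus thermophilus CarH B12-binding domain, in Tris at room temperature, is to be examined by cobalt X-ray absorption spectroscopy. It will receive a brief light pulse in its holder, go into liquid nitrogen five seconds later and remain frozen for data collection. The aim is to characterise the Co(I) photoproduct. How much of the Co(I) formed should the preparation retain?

Loss accumulates while the illuminated sample is liquid. Over long anaerobic waits, Tris costs more Co(I) than phosphate does, with conversion to Co(II) finishing in about an hour. Approximating this as first-order decay, the fraction retained after time t is exp(−kt), where k = ln 2 divided by the half-life. Completion within an hour implies a half-life on the order of ten minutes. Here t is just five seconds, making kt about 0.01 or less. Practically all the Co(I) therefore reaches the liquid nitrogen. Keep the Tris and freeze as planned.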